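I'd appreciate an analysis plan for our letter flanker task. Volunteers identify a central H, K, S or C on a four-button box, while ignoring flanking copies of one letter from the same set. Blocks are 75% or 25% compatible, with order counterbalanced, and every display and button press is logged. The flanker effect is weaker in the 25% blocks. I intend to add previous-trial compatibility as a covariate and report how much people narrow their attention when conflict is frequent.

That estimate could credit narrowed attention with an effect of memory. A flanker letter can retrieve the response made when it last served as the distractor, well beyond your covariate's reach. In your 75% blocks, that response is needed again on three quarters of compatible trials but one twelfth of incompatible trials. In your 25% blocks, both rates are one quarter. This alone yields an interaction of about two thirds of the matching benefit.

1. Using the complete logs, find the latest earlier trial with the same flankers, within volunteer and block.
2. Assign `match` +0.5 if its response is the one now required, and −0.5 otherwise.
3. Discard first appearances and trials with current, previous-trial or last-occurrence errors.
4. Examine first blocks separately if block position moderates the interaction.
5. Fit a multilevel response-time model with `compatibility * block_type`, then add `match` on the same trials and compare estimates and confidence intervals.

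Should the interaction disappear, retrieval is enough to explain it. Anything left may be control or contingency learning. Support varies across laboratories, so verify the predicted shrinkage in your own task.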